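A microbiologist would naturally assume that a drug given far above its inhibitory dose in broth will also work in serum. Yet targocil, which blocks export of a staphylococcal wall polymer, can let that polymer pile up in serum. We don't know why.

A gut biologist might assume that bile which kills intestinal lining in sterile, oxygen-poor culture will also kill it with bacteria present. Yet the lining can survive, again without an explanation. Both people have mistaken weakness in a reduced system for weakness in the fuller one.

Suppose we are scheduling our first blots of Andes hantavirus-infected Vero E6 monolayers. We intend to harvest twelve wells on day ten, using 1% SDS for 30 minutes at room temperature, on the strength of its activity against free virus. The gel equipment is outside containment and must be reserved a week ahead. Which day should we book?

Any date depends on a kill inferred from only part of the system. Free virus corresponds to the broth culture or the sterile lining, and our wells put the missing surroundings back. Book day ten, and we would be loading live virus on an open bench.

These monolayers stay infectious in unheated 1% SDS, however harsh it is and however well it kills free particles. Switch to 0.5% NP-40 for 30 minutes, which leaves none detectable, and schedule validation first. Treat the maximum cell load, remove detergent, and allow at least 7–9 days of outgrowth with positive controls, preferably with further passages. Then add time for immunostained plaque assays and biosafety approval. Book for after that, and cancel if any treated replicate is positive.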